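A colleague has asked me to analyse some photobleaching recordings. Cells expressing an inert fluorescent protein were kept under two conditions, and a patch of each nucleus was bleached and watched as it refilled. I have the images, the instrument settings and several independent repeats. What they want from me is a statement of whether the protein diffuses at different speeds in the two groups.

First I must fit each group with a one-component simulation that includes the true bleach duration and imaging delay, then examine the mean residuals, particularly early on. Simply tabulating coefficients would be risky, because a slow pool of a few percent can mimic a change in diffusion when the fast molecules behave identically. Evidence for such pools is mixed, so these recordings must decide. Only if a second pool cures a repeatable misfit will I keep it. In that case I owe my colleague two comparisons, the fast coefficient and the slow fraction.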